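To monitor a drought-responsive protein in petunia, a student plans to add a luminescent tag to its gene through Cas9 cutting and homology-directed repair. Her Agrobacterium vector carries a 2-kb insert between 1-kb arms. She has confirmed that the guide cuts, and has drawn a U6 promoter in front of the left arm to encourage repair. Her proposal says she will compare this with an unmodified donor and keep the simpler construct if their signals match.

Question 1. Which construct is missing from the proposal, and why does it matter?

She lacks a donor with U6 outside the right arm, directed back across the insert. The two ends need not behave alike: one may offer nothing while the other raises knock-in severalfold. Her rule could therefore discard a useful promoter and commit her to a basic donor that produces no stable events. Changing promoter class would be premature too. Although polymerase III can terminate early, a short transcript may be enough to open the donor DNA.

Question 2. How should she run and interpret the revised screen?

She makes promoterless, left-forward and right-reverse donors that otherwise match, each bounded by guide sites that free the entire module. All carry an intron-containing reporter in frame with the target. Holding nuclease and guides constant, she infiltrates leaves on at least three independent occasions and reads activity after two days. Dividing by the promoterless reading gives each design's fold gain, and she advances the highest. A ratio near one counts only against that position and orientation.

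Without a screen, right-reverse would be her best guess. It is weakly established, however, so testing in petunia is worthwhile. Even a clear gain would not demonstrate a role for transcription unless she also tested a disabled promoter.

Question 3. What belongs in the rest of her plan?

She may add staggered-cutting vCas9 and tether the donor by placing piggyBac terminal repeats around it and attaching integration-defective piggyBac transposase to Cas9. That fusion belongs at the C-terminus to preserve cutting. She should not multiply the separate benefits when budgeting.

For 95% odds of at least one knock-in at frequency p, she regenerates ln(0.05)/ln(1−p) plants, or 74 if she assumes 4%. Finally, she sequences across both junctions from flanking genomic DNA, establishes that the whole insert is present, and scores its segregation in offspring.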